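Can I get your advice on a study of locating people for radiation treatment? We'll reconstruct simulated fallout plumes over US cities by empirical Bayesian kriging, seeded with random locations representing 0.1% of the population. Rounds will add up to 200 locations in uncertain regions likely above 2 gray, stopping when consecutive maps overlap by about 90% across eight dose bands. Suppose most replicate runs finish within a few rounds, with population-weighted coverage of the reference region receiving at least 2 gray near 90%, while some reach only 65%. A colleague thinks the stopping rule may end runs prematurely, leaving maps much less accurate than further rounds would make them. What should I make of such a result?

Let's draw three outlines: the previous map, the current map and the reference plume. Our stopping rule compares the first two, which share most of their samples and the same kriging assumptions. If both omit a lobe, that error vanishes from their comparison but remains against the reference. Overlap across eight bands also differs from population-weighted coverage, since a small missed area can hold many residents. So 90% agreement can readily coexist with 65% coverage.

Now we ask whether continuing would repair that. For your colleague to be right, later rounds must recover a good part of the 25-point gap. Steady outward creep could do it, particularly if an unsettled boundary crosses a dense neighbourhood. But we have just placed up to 200 samples in the most uncertain eligible regions, and eight bands barely moved. For a fairly smooth simulated plume, that suggests diminishing returns, with further rounds mostly adjusting edges already found.

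What else differs between good and poor replicates of the same city? They share a stopping rule but have different random seeds. Sampling by population can leave a narrow tail or an outlying settlement with no informative points. Kriging then predicts a low dose there, and because we only add locations likely to exceed 2 gray, we may never visit it. That can plausibly produce the whole gap, and a stricter overlap threshold would leave the same blind spot.

We should therefore read the result as a method that usually locates about 90% of the affected population quickly, with occasional substantial misses, most likely from sparse or unlucky initial sampling. Further rounds under the same rule will probably bring only modest gains. We can check by continuing the saved runs to about 99% overlap and tracking reference coverage. If the poor runs plateau as expected, the remedy is broader seeding or exploratory samples outside the predicted 2 gray contour.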